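A number designed to capture one quality often picks up another, and groups then get ranked on the wrong one. Among Arabidopsis plants infected with a wilt fungus, little stunting looks like resistance, yet can accompany heavier colonisation. The link is probably development: quick-maturing families tend to keep their height and carry more fungus.

In learning experiments, picking the less valuable option is scored as exploration. Once rewards switch sides, however, plain habit leads to the same pick, and creatures of habit look curious. In both fields, the ranking needs checking against the uninvited trait.

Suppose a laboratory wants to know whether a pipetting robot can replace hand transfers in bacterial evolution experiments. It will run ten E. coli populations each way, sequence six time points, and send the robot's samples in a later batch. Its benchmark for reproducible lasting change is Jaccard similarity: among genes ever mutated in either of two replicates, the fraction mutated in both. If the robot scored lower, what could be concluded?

"Ever mutated" lets a second quantity into this benchmark, and an imbalance in that quantity is enough to separate two groups. Where the plants had development and the learners had habit, these cultures have momentary variants and miscalls, which drag the score down. A noisier second batch could get a perfectly good robot rejected.

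So little could be concluded yet. Mutations seen at one time point can dilute similarity enough to explain the gap, even after frequency cutoffs and chance corrections. The laboratory should count each mutation's sightings per population, rebuild the gene lists from those seen at least twice, and report both comparisons. If the robot has more single-sighting genes and its deficit disappears, they probably caused it, although that would not prove the methods equivalent.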